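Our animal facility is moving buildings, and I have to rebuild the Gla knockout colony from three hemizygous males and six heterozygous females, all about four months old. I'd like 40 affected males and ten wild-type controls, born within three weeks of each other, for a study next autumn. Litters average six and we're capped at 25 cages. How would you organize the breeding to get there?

Expand once, then breed one synchronized round. Heterozygous mothers give 25% affected males and 25% wild-type males, so using only those would take about 27 litters. Homozygous mothers halve that.

1. Set up three trios now, before fertility declines. Genotype the daughters, half of which will be homozygous.
2. Cross homozygous daughters with hemizygous males to expand, and some with background-matched wild-type males for heterozygotes. Aim for 16 homozygous and ten heterozygous young females.
3. Mate these as 13 trios for two weeks, starting about five weeks plus the study age ahead. At 80% littering, expect roughly 50 affected and 12 wild-type males.
4. Remove sires and retire surplus females at weaning to fit about 14 cages of males.

Confirm that your facility permits two litters per cage; otherwise, arrange temporary overflow space.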